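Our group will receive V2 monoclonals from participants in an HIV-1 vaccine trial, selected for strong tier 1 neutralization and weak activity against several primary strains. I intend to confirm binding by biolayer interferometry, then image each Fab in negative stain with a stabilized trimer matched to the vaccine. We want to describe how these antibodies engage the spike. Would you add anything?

I would add a second trimer, CH505.N156Q SOSIP, stabilized with a chimeric gp41 plus E64K and A316W. Some macaque V2 antibodies with your neutralization profile are seen only on single protomers of certain Envs, yet bind this one intact. With just the vaccine strain, you might conclude that an antibody destroys trimers and miss its structure. The precedent comes from macaques, so treat it as something to test in your human panel.

First, compare neutralization data for matched strains with and without the N156 glycan. A gain on losing it makes an antibody a particularly good candidate. Keep any antibody that depends on N156 with glycan-intact Env.

Second, assay PGT145 binding before purification. PGT145 affinity and size exclusion work for the CH505 construct, but BG505 N156D SOSIP binds very poorly and produces more non-native particles, for reasons still unresolved. If a mutant binds weakly, 2G12 affinity with size exclusion is an option, provided it binds 2G12. Look at each preparation by EM and proceed only with intact trimers.

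Third, set up 100 µL containing 10 µg of trimer and 36 µg of Fab for an overnight incubation at 22°C. Dilute it, crosslink in 0.08% glutaraldehyde for 5 minutes, quench with Tris, concentrate and stain.

Fourth, carry trimer alone through the same treatment and count protomers in both samples. Do this for each Env, because a Fab might break one and spare the other. Let class averages decide whether trimers are bound, since interferometry also responds to free protomers.

If you need a vaccine-strain map and get only protomer complexes, N156Q with N160 preserved is worth a try, although that change alone has not been shown to rescue complexes.

Reconstruct on the vaccine strain or its mutant wherever you see intact complexes, and take the remaining antibodies to CH505.N156Q.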